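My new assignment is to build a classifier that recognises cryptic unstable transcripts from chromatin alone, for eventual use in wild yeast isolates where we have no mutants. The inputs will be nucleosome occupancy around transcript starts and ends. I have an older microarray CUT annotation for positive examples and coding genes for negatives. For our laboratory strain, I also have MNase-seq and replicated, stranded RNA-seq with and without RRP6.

These labels arose from array signals rising in someone else's exosome mutant. Any stable RNAs that slipped in could teach my model that 3′ nucleosome depletion is typical of CUTs. Before training, I will therefore normalise our RNA coverage to ten million mapped reads, average replicates, and require (mutant + 1)/(wild type + 1) to stay around two or higher along each entry. I will plot occupancy for passes and failures separately and use only passes as positives. Failures stay unlabelled, because they could be faint or degraded by another nuclease.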